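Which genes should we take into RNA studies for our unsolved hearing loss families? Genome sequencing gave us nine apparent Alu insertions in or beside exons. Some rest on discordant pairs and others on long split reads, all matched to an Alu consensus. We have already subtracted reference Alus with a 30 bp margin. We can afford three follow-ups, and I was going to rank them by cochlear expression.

Refilter before ranking, because a few artifacts could fill all three places. Remove any candidate within 200 bp of a RepeatMasker 7SLRNA entry, whatever supports it. These relatives of Alu match its consensus but are classed as srpRNA, so your subtraction missed them.

Next, remove pair-only candidates within one measured fragment length of a reference Alu, since ordinary pairs can create false calls well beyond 30 bp. Spare uniquely anchored long split reads from this step, as fragment size does not affect them.

Both distances are approximate, so confirm the survivors by PCR, then rank.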